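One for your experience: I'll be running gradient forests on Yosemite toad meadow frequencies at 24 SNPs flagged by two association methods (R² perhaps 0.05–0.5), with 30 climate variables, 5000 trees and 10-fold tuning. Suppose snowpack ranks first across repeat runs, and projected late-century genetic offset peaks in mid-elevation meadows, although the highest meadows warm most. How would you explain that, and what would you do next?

I start from what offset measures, which is the distance travelled along fitted allele turnover curves, weighted by predictor importance. Warming of roughly 3–5 °C resembles moving 500–800 m downhill. That can push a mid-elevation meadow from mostly snow toward rain, while a high meadow stays snowy despite an extra degree of warming. If turnover is steepest across that transition, the middle should have the largest offset.

Could weakly predicted SNPs distort this? Their contributions are weighted by R², so a SNP at 0.05 counts a tenth as much as one at 0.5. Even twelve at 0.1 against twelve at 0.4 supply only a fifth of the weight, and would have to favour the same wrong predictor to matter. I doubt that they drive the result.

Saturation deserves a check, because the curves go flat beyond the sampled climates. That chiefly understates offset in low meadows entering novel conditions. High meadows should mostly move into snow conditions already sampled below them, so their smaller offset is more credible. Repeat runs also cannot separate snowpack from correlated climate variables or ancestry, which limits causal claims more than the mapped pattern.

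My reading is that mid-elevation meadows lose snow across the range where allele frequencies change most. Next I would plot present and future snowpack on the turnover curve, flag out-of-range meadows, and refit with whole lineages held out and against neutral SNPs. If the peak holds, I would prioritise those meadows for monitoring pool duration and recruitment, to test whether offset predicts decline.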